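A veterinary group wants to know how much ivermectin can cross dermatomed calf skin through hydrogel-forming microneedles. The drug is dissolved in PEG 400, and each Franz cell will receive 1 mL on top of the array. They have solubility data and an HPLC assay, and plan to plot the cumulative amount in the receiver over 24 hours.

Work backwards from the receiver. Drug arrives through swollen needles. The hydrogel barely swells in PEG 400, so its water must come from the skin, and only inserted needles can get it. Each curve therefore reflects retention as well as permeability.

The restraint must also admit liquid. A weighted basket does, but it sits loose, so needles can escape before swelling and give a zero. An adhesive border holds but masks some backing. These requirements lead to a rigid, open grid fixed by the cell clamp, with clearance for swelling.

Attach the skin beneath a 0.5 mm steel spacer ring. On dental wax, press the array in through the ring for 30 seconds. Cover it with a steel grid, add the donor chamber and clamp everything to the receiver. Only then add the solution and seal. Maintain sink conditions, sample by 15 minutes and include needle-free controls.

The dimensions rest on limited work in piglet skin, so pilot them on calf skin, confirming that the needles finish swollen and embedded.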